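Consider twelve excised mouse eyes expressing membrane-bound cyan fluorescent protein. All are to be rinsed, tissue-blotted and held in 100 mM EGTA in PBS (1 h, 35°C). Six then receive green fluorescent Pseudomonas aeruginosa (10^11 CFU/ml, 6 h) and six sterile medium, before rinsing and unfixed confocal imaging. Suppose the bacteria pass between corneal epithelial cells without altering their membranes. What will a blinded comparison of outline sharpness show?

My first thought is that the preparation might blur the outlines before any bacteria arrive. Blotting injures or removes superficial cells, while 100 mM EGTA loosens calcium-dependent junctions and adds a substantial osmotic load. I would expect some rounding, gaps and shedding. But the fluorescent protein's membrane anchoring should not depend on extracellular calcium, so surviving cells should keep their outlines. Both groups also receive this treatment. To spoil the comparison, it would have to erase outlines through most of the epithelium, which is unlikely from a surface blot and an hour of chelation.

Next I wonder what the bacteria add optically. Their green fluorescence can leak into the cyan channel, and Pseudomonas can make pyoverdine, which emits in the cyan range. A dense suspension also scatters light. However, rinsing removes most free bacteria and soluble pigment, and sequential acquisition with a narrow cyan window excludes most green emission. What remains should be local specks or modest background, too little to obscure membranes throughout the tissue. With no fixation or permeabilisation, I see no later step that would redistribute the label.

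If the membranes are unaltered, I therefore expect similarly sharp cyan outlines in infected and sterile eyes, with green bacteria lying between outlined cells and perhaps locally widening the spaces. Any superficial damage from preparation should appear in both groups. I would score the cyan channel alone at matched depths, since the green channel would reveal which eyes were infected.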